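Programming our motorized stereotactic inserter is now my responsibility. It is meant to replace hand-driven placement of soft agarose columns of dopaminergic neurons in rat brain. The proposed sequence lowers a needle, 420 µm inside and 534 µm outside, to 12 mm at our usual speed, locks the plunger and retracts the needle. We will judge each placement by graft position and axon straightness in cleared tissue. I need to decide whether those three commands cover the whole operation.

A motor gives me a smooth release, but it would still be driving an open needle. Even with gentle release, agarose grafts delivered that way into rat brain occasionally end up with compacted cell clusters and rippled axons. That finding comes from sparse, unquantified histology, which is enough for me to change the sequence. Tissue entering the bore on the way down is one possible cause, and steady motion wouldn't keep it out.

So I need a breakable cover and a pause. I'll shut one end of a 2 cm piece of Isoplast 2510 tubing (559 µm bore, 686 µm outside) in an electric bag sealer, shorten the seal to 0.5 mm and weaken it with three lengthwise cuts. It goes over the loaded needle before mounting. Any guide on the inserter must clear the extra 150 µm or so.

I'll program the machine to descend through the opened dura, hold the needle still while I tug the cover upward with forceps to split it, and then retract needle and cover together with the plunger locked.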